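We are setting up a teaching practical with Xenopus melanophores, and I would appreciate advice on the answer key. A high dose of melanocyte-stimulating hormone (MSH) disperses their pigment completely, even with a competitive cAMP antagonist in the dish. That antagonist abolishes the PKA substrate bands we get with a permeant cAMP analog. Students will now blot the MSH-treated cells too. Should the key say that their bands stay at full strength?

Put "weaker, but above basal" in the provisional key. Full dispersion may need only a small share of the cell's PKA activity, while the blot totals many substrates and pools. The pigment can therefore have reserve that the bands lack.

Before class, match the MSH and analog doses for phosphorylation and blot each with and without antagonist. Include unstimulated controls, and score inhibition as 1 − (gain over basal with antagonist)/(gain over basal without it). I would expect nearly complete inhibition for the analog and partial inhibition for MSH.

Also run one MSH dilution series for cAMP, bands and dispersion, so that students can see where each levels off. Repeat the dispersion series with antagonist and compare both the maximum and the EC50. A shift of a few fold would be invisible at your high dose.

I am extrapolating from limited evidence in mammalian smooth muscle, so let this pilot decide the final wording. Ask students to explain why fading bands need not mean that the pigment response will fail.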